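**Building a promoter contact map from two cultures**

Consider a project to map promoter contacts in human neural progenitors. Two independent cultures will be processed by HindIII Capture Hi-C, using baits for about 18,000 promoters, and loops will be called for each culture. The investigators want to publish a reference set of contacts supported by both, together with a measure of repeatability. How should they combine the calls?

A promoter may show a peak on one fragment in the first culture and two fragments along in the second. Such offsets are common in good libraries, and many probably represent a single loop. An exact intersection scores both calls as failures, shrinking the map and understating repeatability.

The size of the exact overlap also depends on the software. It is roughly 50% with GOTHiC, 20% with CHiCAGO and less than 10% with ChiCMaxima. This is no ranking of quality, as GOTHiC's calls can show the weakest overlap with active chromatin.

Allowing a short distance between calls raises agreement, but can also admit coincidences. Since laboratories report differing results, the procedure includes a control.

1. Group calls by bait, and record the distance from each to the closest one in the other culture. Where practical, do this for two callers.
2. Compute the proportion with a partner on the same fragment, within 2.5 kb and within 20 kb, or about five HindIII fragments. Establish identity from fragment IDs, because ChiCMaxima's zero distance covers adjoining fragments too.
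3. Reposition one culture's calls at random, maintaining the count for each bait and the distribution of distances from baits. Repeat the calculation.
4. For real and random data, divide the number of calls matched only with the window by the number lacking an exact match. A much larger real value shows recovery beyond chance.
5. Publish both exact and windowed agreement. Many calls will remain unpaired, sometimes half or more with ChiCMaxima. Describe 20 kb matches as contacted regions, since they cannot resolve enhancers a few kilobases apart.

Where the real and random values are close, build the reference set from exact matches. Where the real value is clearly greater, work down from 20 kb to the smallest window that retains most of the gain, and include the calls that both cultures support within it.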